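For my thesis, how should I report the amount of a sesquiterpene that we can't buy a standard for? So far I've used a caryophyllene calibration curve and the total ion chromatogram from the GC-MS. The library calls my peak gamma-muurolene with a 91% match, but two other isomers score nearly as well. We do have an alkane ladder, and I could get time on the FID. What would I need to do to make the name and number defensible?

Identify it by retention index plus mass spectrum, and quantify it by FID as caryophyllene equivalents. A 91% match can't separate these isomers because their spectra are so similar. TIC response also varies between compounds, whereas FID response per gram is nearly identical for isomeric hydrocarbons.

1. Run the alkane ladder and sample under the same temperature programme on a DB-5 type column, ideally 60 to 246°C at 3°C/min to match Adams' reference conditions. Calculate the linear retention index and compare all three candidates with Adams or the NIST WebBook. Gamma-muurolene falls near 1478, and agreement within about 5 to 10 units is reasonable.

2. Repeat on a wax column if you can, since gamma-muurolene, alpha-amorphene and germacrene D elute close together on DB-5. Co-injecting a well-characterised essential oil containing your candidate, such as ylang-ylang, is a cheap additional check.

3. Calibrate the FID with five or six caryophyllene concentrations spanning your samples, perhaps 5 to 200 mg/L, correcting for the standard's purity. Add a fixed amount of an internal standard that elutes in a clear region, such as tridecane, to every vial. Run the ladder here too, so you pick the right peak.

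4. Measure at least three biological replicates, and spike caryophyllene into a blank matrix to check extraction recovery. If old extracts are gone, label those values as semi-quantitative TIC estimates.

Before the full set, compare one injection at your usual inlet temperature with one at about 150°C. Germacrene D can rearrange to muurolenes and cadinenes with heat or acid, so a changing ratio would suggest an artefact.

You could then write: "The product was tentatively identified as gamma-muurolene by its mass spectrum and retention index (measured X, literature Y), and quantified by GC-FID as beta-caryophyllene equivalents, assuming equal response." If the indices remain ambiguous, list the candidates. If your thesis depends on the exact isomer, purify a few milligrams for NMR.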